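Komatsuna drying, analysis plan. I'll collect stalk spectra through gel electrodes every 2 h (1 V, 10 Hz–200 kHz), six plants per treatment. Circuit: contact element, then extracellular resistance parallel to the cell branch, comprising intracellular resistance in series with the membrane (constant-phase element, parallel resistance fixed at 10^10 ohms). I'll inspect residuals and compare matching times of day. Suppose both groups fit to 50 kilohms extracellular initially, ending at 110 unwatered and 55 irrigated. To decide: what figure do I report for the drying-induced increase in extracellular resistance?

The unwatered plants rise by 60 kilohms and the irrigated plants by 5. The irrigated rise represents what happens anyway through ageing and time under the electrodes, so I should subtract it. Comparing matching times of day takes care of the daily water cycle.

Could fixing the membrane's parallel resistance bias the fitted values? At low frequency the tissue resistance approaches the extracellular resistance in parallel with that membrane path. At 10^10 ohms, the path is roughly 100,000 times more resistive than my largest value, so the setting simply treats intact membranes as blocking direct current. Even if the true value were a thousand times lower, the fit would shift by only about 1%, which is negligible beside a doubling. Electrode contact has its own element in the circuit, and gel ageing common to both groups drops out in the comparison.

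The calculation is therefore (110 − 50) − (55 − 50) = 55 kilohms. I'll compute each plant's change separately and take the confidence interval from the six plants per treatment, since repeated spectra are not independent replicates.

I'll report a drying-induced increase in extracellular resistance of 55 kilohms, which is 110% of the starting value and leaves the unwatered plants at twice the irrigated level.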